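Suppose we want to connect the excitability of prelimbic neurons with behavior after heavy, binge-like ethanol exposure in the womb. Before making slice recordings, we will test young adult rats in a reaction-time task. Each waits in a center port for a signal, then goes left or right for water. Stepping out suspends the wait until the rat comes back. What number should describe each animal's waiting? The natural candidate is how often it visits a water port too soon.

Think about how that number gets made. The rat must leave the center, travel sideways and cross a second beam. If it leaves and comes straight back, the entry counter records nothing, although such returns are several times more common.

And those returns are where the groups differ. In one strain at least, exposed males and females make roughly a third to a half more of them than controls once holds exceed four seconds, with no clear excess of early entries. Count entries alone, and you could wrongly conclude that waiting was unaffected.

So we set aside correction trials, count pre-cue exits and returns with no water-port visit between them, and divide by trials. We call these hold breaks. Might they be impulses caught halfway? They might, but a wobbly rat could produce them too, and a correlation with firing would not decide between those accounts.

For our recordings, then, we will specify two main behavioral outcomes, hold breaks and premature entries, and relate excitability to each, allowing for exposure group and litter.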